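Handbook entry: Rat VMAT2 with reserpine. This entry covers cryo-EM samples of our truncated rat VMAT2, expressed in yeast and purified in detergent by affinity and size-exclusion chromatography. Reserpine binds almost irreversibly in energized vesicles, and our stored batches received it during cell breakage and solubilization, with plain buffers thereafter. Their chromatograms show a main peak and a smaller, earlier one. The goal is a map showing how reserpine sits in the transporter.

1. **Dose the purified protein, even if it was treated earlier.** Start with 100 µM reserpine, in molar excess, for two hours on ice. Drug supplied at extraction can be absent after drug-free columns, whatever its reputation in vesicles. A proton gradient speeds binding but is not required. Once loaded this way, reserpine can withstand one drug-free sizing run and concentration.

2. Add weak ligands last when making comparison samples. Give small amines an hour on ice at 1–10 mM and freeze directly, because further purification would remove them.

3. Run extractions with and without reserpine and overlay the sizing profiles. This shows whether early dosing changes the particle. A shift does not demonstrate a filled site.

4. Identify the earlier peak before calling it an oligomer. Note its color, run a gel and search mass spectrometry data against the yeast proteome. Yellow fractions with many bands may contain host cytochrome c oxidase.

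5. Consider keeping a homogeneous host complex, since a transporter of roughly 50 kDa aligns poorly alone. If early reserpine promotes the complex, use both doses. The first supplies the particle and the second fills the site.

6. Freeze samples with and without step 1, and compare their pockets and conformations. Model early-only material from the empty, lumen-facing, partially occluded state. Expect reserpine-bound protein to open toward the cytoplasm, but build drug only into convincing density.

7. Examine any partner by colocalization and co-immunoprecipitation, because the association may be nonphysiological. Compare with partner-free structures to detect distortion.

Support for this procedure is limited to structures of one truncated construct in one host, with late dosing shown only for the complex. The concentrations are not established minima. Other groups report mixed outcomes, so use step 6 to check your own batch, and omit the late dose only after confirming occupancy.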